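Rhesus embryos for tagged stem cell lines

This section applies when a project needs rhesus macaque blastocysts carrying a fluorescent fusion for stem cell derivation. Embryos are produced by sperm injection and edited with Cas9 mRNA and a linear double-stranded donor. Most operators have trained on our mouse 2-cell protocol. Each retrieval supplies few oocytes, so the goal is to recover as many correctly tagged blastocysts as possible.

1. Schedule zygote injection. Mouse timing transfers poorly to the closely related cynomolgus macaque, in which two cells is much less productive and four cells, though nearer genome activation, is worse still. Applying this to rhesus extrapolates from sparse evidence.
2. Monitor from about six hours after sperm injection, and introduce 1–3 pl when both pronuclei show. This catches embryos before cleavage.
3. Use Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and donor (100 ng/µl). Arms of around 800 bases supply the homology for repair.
4. Co-inject CasRx mRNA (100 ng/µl) with three or four POLQ guides (50 ng/µl each). Briefly lowering POLQ weakens a rival end-joining pathway.
5. Keep a control-guide group in each of at least three retrievals, because batches vary. Check depletion by quantitative RT-PCR.
6. Record tagged blastocysts against total embryos injected so that deaths count. Sequence both junctions and check derived lines, as genomic safety remains uncertain.
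7. Require any later stage to outyield a parallel zygote group before adopting it, since mouse performance cannot settle the choice.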